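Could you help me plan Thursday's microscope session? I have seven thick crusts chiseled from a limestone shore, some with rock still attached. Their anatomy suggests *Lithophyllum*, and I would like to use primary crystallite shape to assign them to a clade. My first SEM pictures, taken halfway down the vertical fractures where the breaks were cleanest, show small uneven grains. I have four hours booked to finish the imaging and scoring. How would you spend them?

Spend most of them at the bottom of the crusts. Halfway down you were probably in perithallus, which often looks grainy even when the same plant has regular plates in its hypothallus. Don't score these as granular yet.

1. Follow each fracture down to the cells that grew on the rock. If the chisel destroyed them, locate a buried conceptacle and find the secondary hypothallus creeping over its roof beside the pore canal.
2. Zoom in where two hypothallial filaments meet. You want the outermost crystallites, lying parallel to the membrane. Ignore the radial rods and the grains lining the cell cavity.
3. Search several cells for thin, crowded rhomboids roughly 0.3–0.4 µm wide. Judge their faces, because their edges look like rods.
4. Label scores by tissue, and compare like with like.
5. Where neither hypothallus survives, try epithallial and meristem side walls, and write "undetermined" if you get only grains.

Plates plus radial secondary rods would support Lithophylloideae. This advice rests on few specimens, and experience elsewhere is mixed, so test it by photographing both tissues on your first crust.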